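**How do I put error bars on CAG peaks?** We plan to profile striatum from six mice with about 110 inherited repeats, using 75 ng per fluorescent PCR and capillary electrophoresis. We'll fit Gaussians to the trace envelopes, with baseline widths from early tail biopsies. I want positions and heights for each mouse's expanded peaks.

**Best answer**

Mistaking stutter teeth for populations is the familiar hazard, but fitting envelopes handles that. Less obviously, each fit describes just one run, and uncertainty calculated inside a run misses whatever that run held constant. Similarly, an NMR binding ranking can look solid from one proton's signal and, for unexplained reasons, flip with another's.

Here the constant is the amplification, so fitting errors will be too small and accidental bumps may look real.

Local peaks wander and change height between PCRs even with 10,000 genomes added, possibly because few actually amplify. Take your error bars from independent PCRs for every mouse. Three to five, each with its own capillary run, is a reasonable though unvalidated start. Match peaks across area-normalized traces, then report each peak's mean position and height, their standard deviations, and the fraction of reactions containing it.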